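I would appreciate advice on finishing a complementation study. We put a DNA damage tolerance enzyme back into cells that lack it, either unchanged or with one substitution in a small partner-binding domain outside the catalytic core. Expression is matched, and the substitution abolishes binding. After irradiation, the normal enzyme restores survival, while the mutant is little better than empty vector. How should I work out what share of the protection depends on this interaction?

Concluding that nearly all protection requires the interaction could greatly overstate its role, because a damaged domain can be worse than an absent one. Human Polη illustrates this. Point mutants in its ubiquitin-binding UBZ can be depleted from chromatin and rescue UV survival badly, although a nuclear-targeted truncation without the UBZ rescues considerably. Equal expression and lost binding do not distinguish these possibilities.

First, eliminate binding a second way by deleting the domain, restoring any nuclear localization signal you remove. For Polη, that means residues 1–511 plus a C-terminal signal. This comparison matters most, but it is valid only if the deletion preserves folding and core activity.

Second, disable any neighboring motif lost in the deletion in an otherwise intact protein. The Polη control is a mutant of the PCNA-binding box PIP2.

Third, look for backup interactions that conceal a real contribution. With Polη, you would compare full-length protein mutated in all three PIP boxes against the truncation mutated in its remaining two. Weaker rescue by the latter supports a role for the domain.

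Fourth, measure chromatin association of all constructs in irradiated and untreated cells. Remove soluble protein with mild detergent, release chromatin from the pellet with micrococcal nuclease, and immunoblot both beside whole-cell and insoluble material. Counting foci does not measure the same thing.

Fifth, obtain the dose giving 37% survival in stable pools with similar expression. From those doses, the share of rescue lost is (wild type − construct)/(wild type − vector).

Should the substitution load poorly and rescue less than the deletion, take your estimate from the deletion versus its motif control. Both designs lack binding, so binding cannot explain their difference. Should they agree and load normally, you can attribute the loss more confidently.

Deletions may also bypass regulation. The reason for the extra defect in Polη is unproven, so its presence in your enzyme needs testing.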